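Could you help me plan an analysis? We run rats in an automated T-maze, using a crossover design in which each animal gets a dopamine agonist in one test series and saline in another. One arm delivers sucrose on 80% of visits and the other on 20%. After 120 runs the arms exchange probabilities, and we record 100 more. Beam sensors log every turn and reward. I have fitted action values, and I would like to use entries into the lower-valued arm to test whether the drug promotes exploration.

Your rats have 120 runs to practise one turn, and that same turn becomes the lower-valued one. A drug that only strengthened the turning habit would therefore appear to promote exploration. Scoring just the final runs will not protect you, because a habit can persist for dozens of runs after the values have changed order. Nor will the crossover, since the drug may alter habit within each animal.

I would proceed as follows.

1. For each rat and series, label the arm preferred before the exchange as old. Extract the values, Q, as they stood before each turn.

2. After the exchange, calculate the fraction of old-arm entries among runs with Q(old) < Q(new), and of new-arm entries among runs with Q(new) < Q(old). Give both denominators. The former blends habit and exploration. The latter opposes habit, but is sparse and can reflect quick relearning.

3. Compare drug and saline on lower-value entries during the plateau before the exchange. This is cleaner, because habit then favours the better arm. A general increase in randomness should appear here too. Extra entries only into the old arm afterwards, particularly in unrewarded streaks, point to habit or slow relearning.

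4. Fit each complete series with a trace for each arm, initially zero: H ← H + η(c − H), where c is 1 for the entered arm and 0 for the other. Use P(old) = logistic(βΔQ + κΔH), subtracting new from old. Fit η so that slow habits can be captured. Lower β means more randomness, and higher κ means more habit. Cross-validate hierarchical models in which the drug changes β, κ or learning rates.

5. This plan is not a validated correction, so simulate your crossover with a drug affecting only habit, then only randomness, and repeat everything. If the two look alike, report a "lower-value choice rate" and offer both explanations.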